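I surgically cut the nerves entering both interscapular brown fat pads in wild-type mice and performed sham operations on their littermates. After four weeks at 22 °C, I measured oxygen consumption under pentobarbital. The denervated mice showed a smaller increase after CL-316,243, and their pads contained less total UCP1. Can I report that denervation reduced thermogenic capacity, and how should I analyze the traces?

Yes, that is a reasonable reading. Pentobarbital becomes a concern when sympathetic function is lost throughout the body. Those animals probably cannot maintain oxygen delivery under anesthesia, so even normal fat may give a poor response. Your surgery was confined to the nerves entering the pads. Autonomic control of the heart, lungs, and general circulation remains intact, and you can use the recordings you have.

For each mouse, subtract the stable preinjection oxygen consumption from the mean during the sustained CL response, using the same window throughout. Fit `induced oxygen consumption ~ surgery + body mass`, adding sex and its interaction with surgery if you used both sexes. Report the adjusted difference and its confidence interval alongside pad mass and total UCP1.

CL acts directly on adipocyte β3 receptors, so the cut nerves do not prevent the stimulus from arriving. At 22 °C, however, sham pads receive continuing sympathetic input that keeps them recruited, while denervated pads lose it. Your lower UCP1 fits that explanation. Describe the result as reduced CL-stimulated capacity after local denervation at that housing temperature.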